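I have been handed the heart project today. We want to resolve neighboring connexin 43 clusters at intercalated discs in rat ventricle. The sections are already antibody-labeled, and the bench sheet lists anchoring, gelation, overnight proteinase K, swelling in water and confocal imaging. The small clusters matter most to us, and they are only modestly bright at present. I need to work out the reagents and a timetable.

I worry about losing those small clusters. Some fluorescence will disappear during polymerization and digestion, and tripling every dimension spreads the rest through 27 times the volume. Longer exposures cannot put dye back.

My instinct says antibodies are useless after a protease, but that goes too far. Some epitopes may survive and become more exposed, and pieces of anchored primary may still bind secondary. I will therefore order enough for two rounds and add at least four days.

Once digestion ends, I will rinse away the enzyme with PBS and give the gels the same primary incubation the sections had. Washing, fresh secondary and further washing come next. Only then will they go into water.

I know of only qualitative support, from honeybee tissue, so connexin needs its own check. From one heart I will prepare gels with no repeat, both antibodies repeated, secondary alone repeated, and no primary ever. At identical settings and depths, I will compare background-subtracted means multiplied by the expansion factor cubed, keeping the extra round if specific signal improves.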